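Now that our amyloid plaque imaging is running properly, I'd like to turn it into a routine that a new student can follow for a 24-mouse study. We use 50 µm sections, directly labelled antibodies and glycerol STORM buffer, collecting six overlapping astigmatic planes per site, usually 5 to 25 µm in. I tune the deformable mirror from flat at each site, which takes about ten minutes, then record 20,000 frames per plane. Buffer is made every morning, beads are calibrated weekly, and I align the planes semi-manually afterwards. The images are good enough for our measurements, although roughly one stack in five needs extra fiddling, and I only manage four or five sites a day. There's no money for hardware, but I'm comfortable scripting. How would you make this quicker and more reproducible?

I'd tackle mirror tuning and alignment first.

1. Start the mirror from a depth lookup table built from previous corrections, then automatically refine only spherical aberration, coma and astigmatism.
2. Script acquisition, cycling through the planes in blocks of 1,000–2,000 frames to spread bleaching evenly.
3. Automate drift correction and alignment by 3D cross-correlation, flagging poor overlaps. Check it against your awkward stacks. If those are mostly deep and flattened, residual spherical aberration may be weakening z encoding. In that case, add more astigmatism with depth, tabulating amplitudes from PSF simulations to keep the calibration curve constant.
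4. Reanalyse existing data using 10,000 frames per plane, and shorten acquisition if your measurements hold.
5. Seal chambers, replace buffer every two to three hours and check beads briefly each day.
6. Fix pass criteria for photons, drift and alignment error.

Have the student repeat a few of your sections, then freeze the protocol. Blind the samples and mix groups across staining batches and days.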